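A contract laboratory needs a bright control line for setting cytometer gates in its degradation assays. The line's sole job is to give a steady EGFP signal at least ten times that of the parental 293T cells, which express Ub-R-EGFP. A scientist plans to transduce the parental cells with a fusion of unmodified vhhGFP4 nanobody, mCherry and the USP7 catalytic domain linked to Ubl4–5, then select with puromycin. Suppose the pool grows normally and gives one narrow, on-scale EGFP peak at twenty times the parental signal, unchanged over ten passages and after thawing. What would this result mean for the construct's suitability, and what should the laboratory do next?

The construct has a credible route to the observed brightness. Ub-R-EGFP is normally destroyed through the N-end rule pathway, and a nanobody that brings an active USP7 module to it could remove ubiquitin chains and let it accumulate. The result does not establish that mechanism, because vhhGFP4 binding can itself enhance GFP fluorescence and might also stabilise the reporter. A catalytically dead control would be essential for a claim about deubiquitination. No such claim is being made, however, and a gate is set equally well whichever mechanism supplies the light.

An optical artefact is an implausible explanation. Mature mCherry emits very little in a standard EGFP channel, and any green emission from immature protein is most unlikely to account for a twentyfold shift. Its red fluorescence would matter in a single-colour compensation standard, but that is outside the stated job. The peak is on scale, so its narrowness does not reflect events piling up at the detector limit.

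The serious practical objections would be toxicity from excess USP7 activity, uneven expression across integration sites, and gradual silencing or overgrowth by dim cells. Each has been tested by the observations supplied. Growth is normal, there is one narrow population, and the signal survives ten passages and thawing unchanged. Cloning would spend weeks pursuing uniformity the pool already has. Nor does it matter whether the fusion alters responses to degraders, since these cells serve only as the bright reference.

The construct is suitable, and the evidence justifies high confidence: the pool delivers a uniform, stable signal at twice the required brightness. The laboratory should expand and bank the existing pool and put it into service as its bright gating control.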